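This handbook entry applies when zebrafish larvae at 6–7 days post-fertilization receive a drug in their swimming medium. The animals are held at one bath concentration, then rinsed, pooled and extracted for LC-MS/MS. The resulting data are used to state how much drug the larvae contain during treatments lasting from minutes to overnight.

Internal levels can fall while the bath stays constant, because uptake and elimination can change.

1. Collect at 5 and 30 minutes and 1, 3, 8 and 18 hours, since endpoints hide peaks.
2. Calibrate valproate for tissue levels of 0.1–10% of a millimolar bath, since about 1–3% is likely.
3. Prepare for weak overnight signals, because valproate may triple between five minutes and one hour, then lose that gain.
4. Pilot each compound and dose before fitting any plateau, because the evidence is limited and varies among laboratories.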